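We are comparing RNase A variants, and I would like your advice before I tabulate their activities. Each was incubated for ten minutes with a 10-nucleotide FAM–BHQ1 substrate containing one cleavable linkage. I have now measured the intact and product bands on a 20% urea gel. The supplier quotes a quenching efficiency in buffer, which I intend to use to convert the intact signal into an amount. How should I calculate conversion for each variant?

Set the supplier's figure aside, since it could greatly underestimate conversion. A denaturing run can remove most of BHQ1's quenching, probably by modifying it chemically, so product may be less than twice as bright as intact substrate. That ratio is not universal, so measure yours.

1. Digest one portion of substrate completely and run it beside an equimolar untreated portion under your usual conditions.
2. Scan unstained, subtract background and calculate f as product intensity over intact intensity.
3. For each variant, report P/(P + f × S), using its product signal P and intact signal S.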